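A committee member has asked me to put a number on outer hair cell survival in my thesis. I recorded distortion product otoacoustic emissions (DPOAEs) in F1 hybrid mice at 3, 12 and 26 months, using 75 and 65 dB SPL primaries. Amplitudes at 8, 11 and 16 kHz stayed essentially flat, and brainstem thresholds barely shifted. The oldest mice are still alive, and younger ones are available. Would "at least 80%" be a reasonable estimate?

Your frequencies all map to roughly the apical half of the mouse cochlea, where well-hearing strains can lose cells first. Your primaries are also fairly loud, which may let healthier basal cells contribute. Flat amplitudes can coexist with only a quarter to a half of local outer hair cells remaining, and brainstem thresholds may give little warning. You cannot defend 80% without counting.

Here is how to get your number.

1. While the mice are alive, repeat the recordings with softer primaries, which may uncover a deficit.
2. Collect those ears, plus young and intermediate-aged cochleae from the same cross. Apical cells can already be disappearing at ten months.
3. Make whole mounts and label them with phalloidin and a marker such as myosin VI.
4. Work along the full spiral, noting each field's distance from the apex and including all three frequency places. This matters most, because a nearly complete base can accompany a badly depleted apex.
5. Keep separate inner and outer hair cell counts for each 100 micrometer stretch. Sample more stretches if the gaps are uneven.
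6. Report 100 × old density / mean young density for each place. Another strain's baseline will not do, because initial densities vary.
7. Plot those percentages against amplitude change. If they diverge, review your mapping and nearby fields, but never throw out a count because the emission was good. Scanning electron microscopy can show whether survivors have orderly bundles, which might help explain the signal. The mechanism is still unresolved.

My rough range has narrow support, from males of one strain, so it neither predicts your counts nor calibrates amplitude against cell number. A decline would not have proved cell death either, since living cells can malfunction.

If histology is impossible, write: "Emissions remained stable at the stimulus levels used. We did not count outer hair cells and cannot rule out substantial loss."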